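When you block BMP signaling in Xenopus animal caps with truncated type II BMP receptor (tBRII), you also suppress Activin/Nodal signaling, although the reagent is usually treated as BMP-specific. At 500 pg of RNA per cell at the two-cell stage, expect to lose most phospho-Smad2 but only about half of phospho-Smad1/5/8. One guess is that tBRII binds Activin-pathway ligands and receptors, though changed cell fate could also explain the loss.

Anecdotal evidence suggests that raising the tBRII dose masks the added effect of Activin inhibition, so use only the RNA you need. Before crediting an outcome to BMP inhibition alone, check both pathways.

1. Blot stage 15 caps for both phospho-Smads at your working dose, alongside tracer-only controls. If phospho-Smad2 is too faint, add 50 pg of Smad2 RNA to every group.
2. If phospho-Smad2 holds while phospho-Smad1/5/8 falls, keep your dose and the usual interpretation.
3. If phospho-Smad2 falls, first try titrating downward against both readouts, letting Smad2 suppression set the upper limit. Whether this works isn't established, and no selective dose may exist.
4. If titration fails, call the treatment dual inhibition or switch reagents. Start with 20 µM dorsomorphin for BMP and 100 µM SB431542 for Activin/Nodal, confirming that each lowers its target while largely sparing the other.

The drug windows are narrow. Dorsomorphin lowers Smad2 activity at 30 µM and kills cells at 40 µM. SB431542 spares phospho-Smad1/5/8 at 50 µM, lowers it slightly at 100 µM and suppresses it substantially at 200 µM.

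To make retina from Xenopus caps, inhibit both pathways. Combine 20 µM dorsomorphin with 100 µM SB431542 from stage 9 to 15, or inject 500 pg of tBRII with 1 ng of truncated Activin receptor (ΔXAR1) RNA per cell. Noggin RNA alone, at 20 pg per cell, also suppresses both pathways. Grafted into the eye field, these caps form retina in nearly every host, versus half or fewer with dorsomorphin or tBRII alone at those doses. SB431542 alone gives none.

Results differ between labs, so check the outcome in your own system. In at least one human embryonic stem cell line, grown adherently in defined medium with a Wnt inhibitor, continuous SB431542 and Noggin additively repress eye-field genes and favor other forebrain markers. SB431542 impairs eye-field expression even when limited to the first four days. This concerns transcripts rather than graft fate, and why the systems differ isn't established.

For retina from frog caps, use dual inhibition. Anywhere else, compare retinal output with and without Activin/Nodal inhibition, and keep it only if it helps.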